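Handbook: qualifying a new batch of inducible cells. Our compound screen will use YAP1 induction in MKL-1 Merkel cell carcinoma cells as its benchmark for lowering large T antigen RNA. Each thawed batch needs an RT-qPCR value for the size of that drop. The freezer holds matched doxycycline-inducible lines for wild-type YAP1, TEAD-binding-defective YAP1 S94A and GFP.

In MKL-1, large T RNA rises when S94A is induced and falls by about half with wild-type YAP1.

1. Give all three lines 2 μg/mL doxycycline for 3 days in biological replicates, so that their exposure matches.
2. Keep uninduced cultures, because they reveal starting differences and nonspecific effects of induction.
3. Compare S94A with induced GFP, since this shows whether repression needs TEAD binding.
4. Record wild type divided by induced GFP as the benchmark, because dividing by S94A would count the mutant's rise as extra repression.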